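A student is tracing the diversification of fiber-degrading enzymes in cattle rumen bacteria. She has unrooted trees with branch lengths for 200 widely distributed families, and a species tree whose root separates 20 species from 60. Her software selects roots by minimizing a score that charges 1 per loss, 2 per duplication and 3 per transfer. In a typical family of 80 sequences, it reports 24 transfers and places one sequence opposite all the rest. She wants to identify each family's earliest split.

Calling that lone sequence the earliest branch would probably mistake an artifact for history.

**1. Why is the root doubtful?**

Extensive transfer pushes parsimony roots out toward the leaves, and she has 24/80 = 0.3 transfers per leaf. Her root balance, the smaller clade divided by the larger, is 1/79 against 20/60 for the species. Repeated across families, that gap is an indirect warning, assuming transfers rarely cross the deepest species split.

**2. Should such frequent transfers cost less?**

No. Rooting improves when loss/duplication/transfer costs rise to 1/2/5. Even then, parsimony is preferable only up to around 0.05 transfers per leaf, or 0.1 for virtually correct trees, because tree error also degrades it.

**3. What should she do instead?**

She should apply minimal ancestor deviation rooting, minimizing the root mean square of 2d(a,i)/d(i,j) − 1 over leaf pairs i and j, with a their ancestor and d path length. She should then recount transfers and keep the new roots wherever counts exceed those limits, remaining cautious about families far from clocklike.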